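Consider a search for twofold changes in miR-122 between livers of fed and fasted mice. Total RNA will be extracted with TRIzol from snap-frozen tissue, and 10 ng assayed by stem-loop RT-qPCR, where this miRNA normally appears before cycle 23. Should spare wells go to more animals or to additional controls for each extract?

Degradation is a natural worry, but snap-freezing keeps it small.

These extracts may contain the target's gene as well as the target, and a shared sequence can mean a shared signal. Stem-loop assays can detect precursor-encoding DNA, mostly after reverse transcription, so no-RT controls miss it. To mislead, however, that DNA must supply an appreciable share of the reading, as plasmid can in transfected cells.

Here the only source is the genome, and even 10 ng of pure genomic DNA gives a Ct of around 34–36. A gap of eleven cycles is roughly two-thousandfold, so such a contribution cannot create or hide a twofold change. Keep the usual controls, assay the RNA as extracted, and spend the spare wells on more animals.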